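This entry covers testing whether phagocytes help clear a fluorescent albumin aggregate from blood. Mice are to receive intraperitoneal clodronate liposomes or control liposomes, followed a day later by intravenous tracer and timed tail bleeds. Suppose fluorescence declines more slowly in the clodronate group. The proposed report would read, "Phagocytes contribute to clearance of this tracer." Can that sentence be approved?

The standard approach is to compare the two groups and ascribe the difference to the depleted cells. It goes wrong when those cells are assumed to be exclusively peritoneal, since even 0.0625 mg of Liposoma liposomes by this route removes most Kupffer cells in C57BL/6 mice. Here the sentence names no tissue. Kupffer cells are phagocytes, so their loss is part of the intended treatment.

1. Match liposome volume and timing between groups, so that the control accounts for the injection and lipid load.
2. Confirm depletion in the routine way, to show that the batch is active.
3. Give the same tracer dose per body weight and bleed on the same schedule, so that the curves are comparable.
4. Subtract plasma background and estimate clearance for each mouse, because the animal is the unit of replication.
5. Compare the groups. No cell transfer or tissue-by-tissue attribution is required, as the claim holds wherever the phagocytes reside.
6. If clearance is reliably slower with clodronate, approve the sentence as written.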